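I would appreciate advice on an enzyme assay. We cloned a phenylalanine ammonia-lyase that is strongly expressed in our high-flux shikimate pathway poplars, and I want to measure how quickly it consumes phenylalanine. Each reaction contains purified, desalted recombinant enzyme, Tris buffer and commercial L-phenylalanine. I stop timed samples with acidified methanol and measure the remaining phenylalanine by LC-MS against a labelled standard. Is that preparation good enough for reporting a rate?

Yes, it is. Phenylalanine reads falsely high when a sample contains arogenate, which acid converts into it, and that is why leaf extracts from high-flux plants need handling at pH 10. Your tubes hold only purified enzyme, buffer and commercial substrate, so there is no arogenate to convert. Keep the acid quench, add the labelled standard as you stop each sample, spin out the protein and read the peak ratios against a calibration curve. Take the rate from the early linear decline, subtract any change in an enzyme-free control, and divide by the amount of enzyme.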